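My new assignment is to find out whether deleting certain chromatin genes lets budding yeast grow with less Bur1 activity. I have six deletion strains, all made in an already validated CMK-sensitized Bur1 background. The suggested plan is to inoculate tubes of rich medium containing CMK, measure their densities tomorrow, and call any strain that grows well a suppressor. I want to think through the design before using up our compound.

Growth only indicates suppression if Bur1 stays inhibited. In a tube, its activity can begin coming back after about one cell cycle, so by tomorrow every strain might look like a suppressor. On agar the block can hold for days. The likely reason is the large supply of drug per cell, although that is unproven.

I'll pour YPD plates with 10 µM CMK and others with 0.1% DMSO. After matching densities, I'll spot threefold dilutions far enough to resolve colonies. Every plate gets the sensitized strain without deletions and its unsensitized parent. I'll photograph them daily at 30°C for two to three days, or longer for slow growers.

A candidate suppressor must tolerate CMK better than the sensitized control. I'll judge each against its own DMSO growth, since deletions can slow cells by themselves.

To check that candidates still respond to the drug, I'll blot Rpb1 linker phosphorylation before and 15 minutes after adding 20 µM CMK. For longer liquid treatments, I'll try dosing every 20–30 minutes and verify by blot. Not every lab sees the same pattern, so I'll first run my controls in tubes and on plates.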